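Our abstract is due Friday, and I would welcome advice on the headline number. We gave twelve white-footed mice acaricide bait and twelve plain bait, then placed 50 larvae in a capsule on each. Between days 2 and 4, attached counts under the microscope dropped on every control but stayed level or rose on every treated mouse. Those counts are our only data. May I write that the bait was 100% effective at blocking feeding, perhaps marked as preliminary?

Do not report 100%, even as preliminary. Larvae can feed and leave unseen while dead and late-attaching ones keep counts level, which inflates apparent efficacy. Write, "Treated mice showed no net detachment, and completed feeding was not measured."

Then rerun with each mouse above its own water moat, gathering replete larvae morning and evening until feeding stops. Divide the treated mean per mouse by the control mean, subtract from one, and multiply by 100. Do likewise for nymphs after about eight weeks. List yields individually, because one poorly dosed mouse can produce them all.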